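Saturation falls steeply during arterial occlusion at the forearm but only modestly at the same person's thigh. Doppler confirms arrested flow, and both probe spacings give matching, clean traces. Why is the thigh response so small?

My best bet is a thicker fat layer over the thigh. Fat uses very little oxygen, so it desaturates slowly even with flow fully stopped, and it dilutes the signal from the muscle beneath. Forearm muscle usually lies much closer to the surface. Matching traces don't exclude this, even in a lean person, because a few millimetres of fat can blunt both spacings similarly. Fat also returns plenty of light and gives a very clean signal.

The other real possibility is lower resting oxygen consumption in the thigh muscle. With flow arrested, the slope reflects how fast the tissue uses its stored oxygen, so a cool, fully relaxed thigh can fall more slowly than a warm or slightly tense forearm. Similar fat thickness at the two sites would favour this explanation.

To separate them, measure skin-to-muscle depth at both sites, using your Doppler machine if it has an imaging mode and pressing lightly. Half a skinfold is a rough substitute. Sampling depth is at best about half the source-detector spacing, so 15 mm of fat leaves a 30 mm probe seeing little muscle, and even 5 to 10 mm blunts the response. If your device gives absolute total haemoglobin for each spacing, compare those too. Muscle holds more than fat, so a higher value at the longer spacing suggests layering even when saturations match. Then add 10 to 15 seconds of contractions just before inflating the cuff. A fast fall about as deep as the forearm's suggests resting consumption was simply low, whereas another shallow fall points to fat.

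If it is fat, move to a leaner spot, often the distal vastus lateralis, and use 40 to 50 mm spacing if the signal allows. If consumption is low, five minutes of occlusion may not reach a plateau, so use the preceding exercise or a longer occlusion within your approved protocol.

For comparing sites, scale each trace between its occlusion plateau and its reperfusion peak, and report fat thickness. Scaling cannot rescue a trace with almost no muscle in it, so in that case use a leaner muscle such as tibialis anterior or medial gastrocnemius.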